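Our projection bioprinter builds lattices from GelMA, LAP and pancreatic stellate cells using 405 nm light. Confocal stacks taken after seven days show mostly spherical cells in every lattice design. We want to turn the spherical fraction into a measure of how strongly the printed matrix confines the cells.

These cells were present while LAP was illuminated, which can kill them, probably through radicals. Therefore, round fraction = living round fraction + dead round fraction, and measuring confinement requires live/dead staining first.

Shrinking the second term calls for an antioxidant. Because printing needs radicals in the ink, that protection belongs inside the cells. So incubate them in 5 mM N-acetylcysteine for two hours at 37 °C, wash three times with PBS, harvest and print promptly. Protection is partial and unproven at higher LAP concentrations, so print untreated controls too.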